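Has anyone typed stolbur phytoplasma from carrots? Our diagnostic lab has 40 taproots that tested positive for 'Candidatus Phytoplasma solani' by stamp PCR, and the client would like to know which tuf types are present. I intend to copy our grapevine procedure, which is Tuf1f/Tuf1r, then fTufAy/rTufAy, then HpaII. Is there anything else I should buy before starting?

Buy the primers fusAF1, fusAF2 and tufBR1, along with TaiI. A positive stamp test does not guarantee a tuf product. In beet taproots, your usual primers can fail almost half the time, while the alternative set picks up most of the misses. Those proportions may not hold for carrots, so count what each system delivers in your hands.

Begin with your normal PCR. Whenever the roughly 940 bp band is barely visible or absent, go back to the DNA tube and run fusAF1/tufBR1, then use that product as template for fusAF2/tufBR1. A temperature gradient on a known positive will give you annealing conditions. I would try this ahead of repeats or new extractions, although whether it beats diluting or cleaning the DNA is unsettled.

Whichever route supplies the amplicon, incubate one aliquot with HpaII at 37°C and another with TaiI at 65°C. Without TaiI, you could report tuf-d to your client as tuf-b. Run the fragments on 8% polyacrylamide beside all three reference types amplified the same way, and sequence representatives to confirm them.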